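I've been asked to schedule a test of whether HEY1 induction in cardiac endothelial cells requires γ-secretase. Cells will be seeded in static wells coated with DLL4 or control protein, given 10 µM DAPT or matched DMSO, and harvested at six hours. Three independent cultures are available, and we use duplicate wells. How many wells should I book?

Solvent effects are covered by the matched DMSO. What makes me pause is reading a mechanism from a single subtraction, since an inhibitor that also acts elsewhere folds both actions into one number. Valinomycin, added to relieve the voltage opposing a membrane enzyme, can also slow that enzyme and hide the expected acceleration.

DAPT has such a problem when the Piezo1 agonist Yoda1 is the stimulus. It can cut the initiating calcium entry by about 30%, so a modest loss calls for calcium recordings and corroboration with the ADAM10 inhibitor GI254023X.

That problem needs a response driven by the calcium entry. My stimulus is DLL4, which binds Notch directly, and blocking ligand-triggered cleavage is the textbook use of DAPT. The ordinary design stands. Two coatings, two treatments and duplicates make eight wells per culture, so I'll book 24, average the duplicates and analyse three biological replicates.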